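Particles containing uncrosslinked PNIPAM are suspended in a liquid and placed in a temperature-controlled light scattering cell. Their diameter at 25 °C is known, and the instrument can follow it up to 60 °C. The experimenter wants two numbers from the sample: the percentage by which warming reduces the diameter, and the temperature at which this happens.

Each hot reading arises from structures formed as the chains collapsed, near 32–35 °C. No network dictates their final size, and faster passage gives smaller objects, possibly by nucleating more globules. In water those sizes persist. The measured diameter is therefore a function of heating rate r, and so is the reduction:

R(r) = 100 × [1 − d_hot(r)/d_cold].

For a staircase, r = step size/(ramp time + hold time + reading time). One degree every ten minutes is just 0.1 °C/min, slow enough to conceal most of a roughly twofold change. Lengthening the holds only lowers r.

It follows that R needs a fast, known rate. Read at 25 °C, heat uninterrupted to 60 °C at about 10 °C/min or more, settle for 30 seconds and read again. Because this jump skips the transition temperature, locate that separately with 1 °C steps from 30 to 36 °C.

Salt adds another variable, since aggregates can grow for hours in PBS or saline. Read promptly there, and always state r, medium and time since heating.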